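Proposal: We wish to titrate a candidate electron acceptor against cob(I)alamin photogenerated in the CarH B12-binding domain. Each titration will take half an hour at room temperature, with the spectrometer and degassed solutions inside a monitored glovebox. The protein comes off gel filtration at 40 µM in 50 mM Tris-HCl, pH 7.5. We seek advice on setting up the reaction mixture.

Review: Most readers would fear air entering with each addition, but nothing leaves the glovebox. I would look instead at what purification leaves behind in bulk, since even a sluggish bystander matters when it vastly outnumbers the reactants. Ammonium acetate, used to make samples sprayable for mass spectrometry, slows iron-sulfur cluster assembly, possibly by competing for iron.

Here the leftover is Tris. Co(I) disappearing unaided would be counted as reaction, so you would underestimate the acceptor required.

CarH's Co(I) is known to reach Co(II) sooner in Tris than in phosphate, although not why. Re-equilibrate the column in 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and exchange the protein completely. Record acceptor-free decays at 388 nm in both buffers under otherwise matched conditions, including ionic strength. Then titrate in phosphate, allowing for whatever background loss remains.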